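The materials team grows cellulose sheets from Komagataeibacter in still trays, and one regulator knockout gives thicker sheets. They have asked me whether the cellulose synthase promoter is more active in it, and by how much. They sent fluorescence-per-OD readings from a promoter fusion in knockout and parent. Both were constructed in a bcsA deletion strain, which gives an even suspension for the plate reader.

Measure the fold change in cellulose-producing strains grown in still trays. I'll need the same single-copy fusion in parent and knockout with bcsA intact, using the team's production medium and temperature.

Their comparison looks controlled, but the regulator may matter differently once cellulose synthesis is blocked. Deleting a polysaccharide gene from both strains can yield about a twofold difference where the intact pair has next to none. Support for that comes from a single regulator in another bacterium, so I can't assume it applies here or just halve their number.

I'll deal with the sheet after growth, pooling it with the liquid and dispersing every sample the same way. Fluorescence and OD must come from that same suspension. If fibres or clumps linger, I'll cross-check against total protein.

Then I'll divide knockout activity by parent activity and give the confidence interval and absolute difference. The bcsA pair will grow at the same time to answer a separate question, whether the mutations interact. If its ratio agrees within a narrow interval, we can keep using it for this promoter and condition. Otherwise I'll recheck strains and normalisation and send the intact value.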